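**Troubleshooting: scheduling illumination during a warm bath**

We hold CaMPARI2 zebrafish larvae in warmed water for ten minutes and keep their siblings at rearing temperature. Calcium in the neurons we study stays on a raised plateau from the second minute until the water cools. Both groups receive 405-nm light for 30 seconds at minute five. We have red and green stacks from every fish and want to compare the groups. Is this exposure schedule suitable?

Yes. Keep the schedule and analyze the stacks as usual.

Subsecond timing becomes a concern when a short flash must catch a brief burst, such as a startle. Labeling then tends to be best with light starting about 500-750 ms after the stimulus, probably because calcium and the convertible form of the indicator take time to build up. Laboratories differ on that lag, so anyone mapping a burst should pilot several onsets.

Your neurons have been on a plateau for minutes when the lamp comes on, and they stay there throughout the exposure. Moving the light by half a second would gain nothing.

1. Confirm green expression in the target cells and equal light doses across groups.
2. Register the stacks to an atlas.
3. Divide red by green fluorescence in each region to obtain R.
4. Report log2(R / median control R) for each region and fish, using the unwarmed siblings as controls.

Read consistently positive values as evidence of higher calcium in the warmed fish during illumination.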